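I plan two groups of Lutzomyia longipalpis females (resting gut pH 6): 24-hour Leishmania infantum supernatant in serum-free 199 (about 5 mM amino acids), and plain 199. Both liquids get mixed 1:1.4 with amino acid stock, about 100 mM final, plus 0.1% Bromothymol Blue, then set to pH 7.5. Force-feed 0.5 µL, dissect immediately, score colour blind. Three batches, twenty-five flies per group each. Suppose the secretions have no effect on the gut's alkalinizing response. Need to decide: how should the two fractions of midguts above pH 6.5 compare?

A midgut cell starts out holding its lumen near pH 6. It suddenly meets a pH 7.5 meal containing about 100 mM amino acids, a signal to ease acidification and begin alkalinizing. Dissection follows immediately, so the stimulus is still present when colour is read.

The 199 vehicle could itself stimulate or buffer the gut, and parasites will have altered it over 24 hours. However, after the 2.4-fold dilution it contributes only about 2 mM amino acids. Even complete depletion would change the total by about 2%, far too little to matter plausibly. Both groups receive the same medium base, and adjusting the final mixtures to pH 7.5 removes any starting pH difference caused by culture.

The meal also arrives above the scoring threshold, so some guts may read high simply because they have not yet acidified it. That could reduce sensitivity to a real inhibitor, which a meal without added amino acids would check, but it acts equally on both groups.

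If the secretions are inactive, the fractions above pH 6.5 should be about equal, and probably both high. With 75 flies per group, gaps of up to roughly ten to fifteen percentage points could arise by chance.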